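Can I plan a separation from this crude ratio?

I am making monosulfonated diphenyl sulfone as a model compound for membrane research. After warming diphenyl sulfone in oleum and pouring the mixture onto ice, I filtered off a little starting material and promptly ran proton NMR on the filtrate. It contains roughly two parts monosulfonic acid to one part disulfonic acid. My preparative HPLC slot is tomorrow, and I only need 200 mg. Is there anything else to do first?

Best answer: The normal approach is to take the crude ratio as the outcome and separate the mixture, and its weakness is that sulfonation can reverse after the quench. That matters for hydroxyl-rich emodin, whose di- and trisulfonated products become a single monosulfonic acid in about three hours in acetonitrile/hexane at room temperature. There it pays to let the crude stir before purifying.

Your substrate, though, is diphenyl sulfone. Both rings are deactivated, and neither carries an electron-donating group. Such sulfonic acids generally need hot aqueous acid, at the least, to desulfonate. Your ratio will be the same tomorrow, so go ahead as planned.

1. Check that the spectrum was acquired with a relaxation delay long enough for integration, and choose a resolved signal for each compound.
2. Divide each integral by the number of protons it represents. The monosulfonic acid fraction is its value divided by the sum of both values. Use that, with the total concentration, to decide how much to process, allowing for losses.
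3. Carefully neutralize the cooled filtrate, concentrate it and extract the sulfonate salts into methanol, leaving most of the inorganic sulfate behind. Check the solid for retained product.
4. Evaporate the methanol, dissolve the residue in your starting eluent and try an analytical reversed-phase run with a buffered water/acetonitrile gradient. The disulfonate should elute first.
5. Scale up the gradient, pool the clean monosulfonate fractions and evaporate. Use a cation-exchange resin in its acid form if you need the free acid.
6. Confirm identity and purity by NMR and mass spectrometry.

If you later need a better ratio, reduce the sulfur trioxide excess, the temperature or the reaction time. With this compound, the selectivity is set while it is in the oleum.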